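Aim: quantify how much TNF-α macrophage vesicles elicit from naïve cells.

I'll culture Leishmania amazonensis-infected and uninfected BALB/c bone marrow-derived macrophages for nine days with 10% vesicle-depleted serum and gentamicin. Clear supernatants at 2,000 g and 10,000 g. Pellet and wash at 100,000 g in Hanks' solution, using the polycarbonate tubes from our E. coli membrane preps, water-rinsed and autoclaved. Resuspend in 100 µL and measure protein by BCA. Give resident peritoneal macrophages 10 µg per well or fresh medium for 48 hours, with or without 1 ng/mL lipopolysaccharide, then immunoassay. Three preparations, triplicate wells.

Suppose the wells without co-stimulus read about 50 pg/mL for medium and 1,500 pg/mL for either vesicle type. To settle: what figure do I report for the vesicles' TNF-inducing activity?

The subtraction gives 1,450 pg/mL, but assigning that to vesicles requires that nothing else stimulatory came with them, and your tubes make that doubtful. E. coli membrane preparations are extremely rich in lipopolysaccharide, which sticks to plastic and is not reliably removed by water or destroyed by ordinary autoclaving. Serum proteins and lipids can lift it from the walls, after which it can bind vesicles or sediment as aggregates. Washing in the same tubes does not solve this, and your fresh-medium control never touches them.

The amount needed is tiny. Roughly 0.1 to a few ng/mL can elicit substantial TNF from peritoneal macrophages, whereas a bacterial membrane pellet can contain hundreds of micrograms or more. Carryover of around one part in 100,000 could be enough. Vesicles from resting, uninfected macrophages should be weak stimuli, so an equally strong response to both preparations fits a shared contaminant well, though it does not prove it. Your wells without co-stimulus probably contained lipopolysaccharide already, which also compromises the comparison with 1 ng/mL added.

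You have no figure to report as vesicle activity yet. The 1,450 pg/mL excess belongs to the preparations as a whole, and most likely comes largely from endotoxin. Remake the vesicles using new, endotoxin-free tubes and reagents, and carry unconditioned complete medium through the full procedure in both old and new tubes. Test preparations and blanks for endotoxin with spike-recovery controls, and check whether polymyxin B or TLR4 inhibition removes the response, remembering that vesicles might themselves signal through TLR4. A negative old-tube blank alone would not clear the original samples, because vesicles can carry endotoxin into the pellet. Then report TNF above the clean process blank per 10 µg of clean vesicles, which I expect to be much lower.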